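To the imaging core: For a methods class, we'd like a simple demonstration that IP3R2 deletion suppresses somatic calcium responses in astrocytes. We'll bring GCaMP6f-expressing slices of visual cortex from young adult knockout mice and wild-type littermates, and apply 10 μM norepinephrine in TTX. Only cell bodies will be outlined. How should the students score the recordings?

Reply: You are treating a single deletion as an off switch. That misleads when another route keeps the signal going, because diminished responses still get scored as responses.

It can happen in the ventral tegmental area, where about 90% of knockout somata may retain a sustained rise a third the height of wild-type oscillations, probably through other IP3 receptors. Labs also disagree on whether wild types respond there, so anyone working in that region should confirm that first, then compare size and shape.

Your cell bodies are cortical, however, and their dependence on IP3R2 is well established. With knockout somata largely silent, an ordinary responder count will do. Have students outline cells without reference to activity, mark those exceeding their pre-drug mean by four standard deviations during the application, and plot the percentage for each mouse by genotype.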